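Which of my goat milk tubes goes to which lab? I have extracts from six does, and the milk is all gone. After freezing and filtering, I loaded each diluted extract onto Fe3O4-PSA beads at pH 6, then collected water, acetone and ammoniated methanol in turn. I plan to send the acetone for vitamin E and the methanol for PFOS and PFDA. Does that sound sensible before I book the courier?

Each of your tubes contains whatever its solvent could release from what was still on the beads. Long-chain PFAS appear to cling to this coating through both charge and hydrophobic attraction, and half a minute in neat acetone frees most of them. Your ammonia came afterwards, so it probably picked up very little. Your plan would suit a weak anion-exchange cartridge, but here it risks six false negatives.

**Send the acetone to the PFAS lab**, in polypropylene tubes with no PTFE cap liners.

Any vitamin E that survived defatting probably entered the acetone too, so you are unlikely to have separated the two. If both labs can work with less, divide the acetone and record the volumes. Otherwise, decide which answer matters more.

Keep the other tubes, because this distribution is an inference from limited data. Before shipping, put blanks and spiked shop-bought goat milk through your sequence, and measure each fraction with labelled standards added after elution. That will show whether the leftover tubes are worth paying to analyse.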